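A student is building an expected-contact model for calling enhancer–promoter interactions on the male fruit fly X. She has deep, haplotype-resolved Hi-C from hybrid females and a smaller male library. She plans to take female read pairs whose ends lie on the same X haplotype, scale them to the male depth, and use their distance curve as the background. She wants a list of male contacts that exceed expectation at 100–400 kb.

Each female haplotype was crosslinked while paired with its homolog, whereas the male X was alone. Write the female signal at separation s as

F(s) = C(s) + T(s),

where C counts within-copy contacts and T counts inter-homolog contacts. Because T/F grows with s, phasing leaves a curve C that is steeper than F.

An unpaired chromosome instead gives

U(s) = C(s)R(s),

where R describes refolding. Her background assumes that R is constant. Yet simulations with fixed chromatin states predict that U is shallower than F, probably because a lone fibre bends more freely. R then rises with distance, so her enrichments become increasingly inflated at longer separations, whatever the depth scaling.

She should therefore divide each male contact by the male X's own median at that separation. Before interpreting sex differences, she should simulate tethered copies, rerun them apart and untethered with identical states, and calculate U/F as the change expected from unpairing alone. That estimate depends on one model, so she should check whether inactive chromatin shifts accordingly.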